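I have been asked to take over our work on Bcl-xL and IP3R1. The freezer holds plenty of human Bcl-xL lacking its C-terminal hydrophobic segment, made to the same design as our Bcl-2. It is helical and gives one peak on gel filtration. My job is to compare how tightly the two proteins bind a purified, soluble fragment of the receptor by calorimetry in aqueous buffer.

I should use the stock we have and run the titrations as usual. Removing the anchor becomes a concern when Bcl-xL has to act on something in a membrane, as in a nuclear patch or a liposome assay. There, the tail may concentrate or orient the protein, and a folded truncation can look inactive even though shortened Bcl-2 works. My receptor fragment is soluble, and the calorimeter cell contains no bilayer. The groove-containing domain whose binding I want to measure is all there, so making full-length protein would add solubility trouble for little benefit.

I will dialyze both proteins and the fragment against the same buffer, measure their concentrations, and titrate each protein into the fragment at the same temperature. Injections into buffer alone will give me the heats of dilution to subtract. Then I will fit affinity and stoichiometry and repeat the runs.

My report will state the construct boundaries and describe the values as binding in solution, which is the question I was given.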